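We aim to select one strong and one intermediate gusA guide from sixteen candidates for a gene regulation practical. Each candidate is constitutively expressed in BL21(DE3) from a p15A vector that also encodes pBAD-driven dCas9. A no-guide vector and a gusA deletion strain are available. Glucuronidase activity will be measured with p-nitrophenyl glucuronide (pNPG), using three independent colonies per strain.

**Growth condition.** Arabinose will be omitted by default. At 0.2%, it keeps GusA so low that even a matched control leaves little room to distinguish intermediate from strong guides. Background expression from pBAD should suffice, allowing up to about 100-fold repression.

**Measurement.** Overnight cultures diluted 1:50 will grow for three hours at 37°C in selective LB with 1 mM pNPG and no added sugar. After washing, reading OD600 and permeabilizing, we will combine 20 µL of cells with 80 µL of buffered 1.25 mM pNPG and record absorbance at 410 nm each minute.

**Calculation.** Units equal 1000 × linear slope per minute / (0.02 × OD600). Candidates will be ranked by the ratio of induced no-guide units to their own, with the deletion marking the assay floor.

**Decision rule.** Full screening requires a pilot in which pNPG induces the control approximately 100-fold and likely strong guides cancel most of that increase. Should all be weak, we will titrate arabinose from very low levels. No harmless dose is established, so each must be shown to preserve control activity.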